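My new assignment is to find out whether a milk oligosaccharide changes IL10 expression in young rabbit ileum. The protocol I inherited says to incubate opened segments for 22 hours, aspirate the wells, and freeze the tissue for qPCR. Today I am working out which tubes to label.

The aspiration step worries me. By then, detached villi may be lying in the liquid, and any change could be confined to them. Tissue alone might give me a false negative. Instead, I'll save medium and washes, centrifuge them cold at around 500 × g for five minutes, and immediately lyse the sediment as its own RNA sample. Each rabbit's treated and control segments must also agree in having or lacking a Peyer's patch, which may affect villus responsiveness. I haven't seen this validated in rabbits, so I'll confirm villus recovery by microscopy.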